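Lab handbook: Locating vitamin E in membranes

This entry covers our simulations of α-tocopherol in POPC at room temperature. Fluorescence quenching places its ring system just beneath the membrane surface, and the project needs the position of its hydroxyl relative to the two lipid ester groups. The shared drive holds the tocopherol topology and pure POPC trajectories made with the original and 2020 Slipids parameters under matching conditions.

The esters are your depth reference, and the 2020 parameters level them despite improved glycerol order and unchanged area.

1. Calculate S = ⟨3cos²θ − 1⟩/2 per hydrogen, where θ is the C–H angle to the membrane normal. Compare sn-1 with NMR separately, because overall averages hide its error.
2. Flag sn-1 C2 or C3 hydrogen pairs differing by over 0.02, which suggests distortion.
3. Confirm that the sn-1 ester lies deeper beyond block-averaged uncertainty, as structural reasoning predicts.
4. Prefer the original parameters, but repeat key tocopherol runs with both, since solute effects are untested.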